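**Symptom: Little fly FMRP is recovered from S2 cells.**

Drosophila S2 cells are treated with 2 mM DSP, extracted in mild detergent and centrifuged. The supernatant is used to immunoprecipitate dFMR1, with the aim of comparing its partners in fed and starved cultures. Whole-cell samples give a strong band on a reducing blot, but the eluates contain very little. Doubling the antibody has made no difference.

**Likely cause:** The DSP dose may be about a hundredfold too high. Crosslinking probably joins large RNA-protein assemblies into networks that sediment before the antibody is added. Expect to work near 10 µM. A dilution series ending at 50 µM can miss the soluble range.

**Remedy:**

1. Set up samples for 0, 0.5, 1, 5, 10, 25, 50 and 100 µM DSP. Add 1 mM if you want an over-crosslinked control.
2. Dissolve fresh DSP in dry DMSO at 10 mM (4.04 mg/mL), and make a 100× stock for each dose.
3. Wash the cells and treat them in PBS for 30 minutes at room temperature. Hold density and volume constant, and maintain the same reagent per cell in later preparations.
4. Quench with 20 mM Tris, pH 7.5, for 15 minutes.
5. Lyse in 25 mM Tris, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol. Spin and save both fractions.
6. Run equal cell equivalents of pellet and supernatant under reducing conditions. Probe for dFMR1 and a known partner.
7. Plot each protein's pellet-to-soluble ratio against dose. Select the highest dose before either rises clearly above its zero-DSP value. If 0.5 µM already raises one, go lower.

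**Verification:** Solubility alone does not demonstrate crosslinking. Look for larger species on a non-reducing gel, and check whether partner recovery improves over an uncrosslinked immunoprecipitation. Confirm bait enrichment before mass spectrometry, then score at least three replicates against identically crosslinked cells lacking the bait. Hits may be indirect or bridged by RNA.

**Limits:** This range rests on narrow evidence from an FMRP fragment in human cells, so your titration must decide whether it suits the fly protein. Check both feeding conditions, and repeat it if the bait, expression level or lysis buffer changes.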